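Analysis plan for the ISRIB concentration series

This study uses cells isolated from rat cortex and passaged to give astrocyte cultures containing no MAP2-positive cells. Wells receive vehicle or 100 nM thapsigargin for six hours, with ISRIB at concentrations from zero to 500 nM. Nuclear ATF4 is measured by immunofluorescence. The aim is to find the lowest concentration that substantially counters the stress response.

Reporting raw intensity ratios would understate inhibition by counting baseline signal as a response. We will instead calculate (thapsigargin − thapsigargin with ISRIB)/(thapsigargin − vehicle) for each preparation and fit a concentration curve.

ATF4 can persist despite active ISRIB in cortical neurons, although that evidence is sparse and inconsistent. These cultures contain no neurons, and non-neuronal cortical cells lose ATF4 with ISRIB. ATF4 therefore remains the endpoint, with its ordinary interpretation. The analyst will confirm suppression at 500 nM as the routine positive control.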